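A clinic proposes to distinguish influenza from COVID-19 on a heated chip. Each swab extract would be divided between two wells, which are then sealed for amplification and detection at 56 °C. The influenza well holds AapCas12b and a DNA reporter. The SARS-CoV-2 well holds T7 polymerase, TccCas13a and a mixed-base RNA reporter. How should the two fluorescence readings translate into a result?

A reporter's signal is its background plus cleavage by the active enzymes that can reach it. In a shared reaction, activated AapCas12b can cut mixed-base RNA and mimic the Cas13a target. Reports of this differ among laboratories, so shared reactions need a check with the Cas12b target alone.

On this chip, the wells are sealed apart. AapCas12b never reaches the RNA reporter, so its contribution to that signal is zero. Keep the design, compare each well with its own negative control, and call each virus from its own well.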